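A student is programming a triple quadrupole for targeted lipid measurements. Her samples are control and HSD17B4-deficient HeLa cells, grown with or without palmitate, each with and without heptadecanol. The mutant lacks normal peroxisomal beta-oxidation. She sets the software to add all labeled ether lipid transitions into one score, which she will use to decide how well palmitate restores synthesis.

Her score would understate fold recovery and lower the control reference.

**1. Why would that happen?** Palmitate restores mutant ether phosphatidylethanolamine (PE), leaves mutant ether phosphatidylcholine (PC) unchanged, and reduces control ether PC labeling.

**2. What should she calculate?** For PE(O-39:7) and PC(O-37:4) individually, she needs (area / class standard area) × standard amount / mg protein, minus the corresponding value without heptadecanol.

**3. What demonstrates rescue?** The mutant's PE marker rises toward untreated and supplemented controls. PC is secondary. Since supporting evidence is narrow, she should verify that additional ether PE transitions follow.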